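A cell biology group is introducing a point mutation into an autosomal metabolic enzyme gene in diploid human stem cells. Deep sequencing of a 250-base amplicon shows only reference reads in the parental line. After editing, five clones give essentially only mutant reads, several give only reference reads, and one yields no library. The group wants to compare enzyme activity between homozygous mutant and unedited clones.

**1. Do uniformly mutant reads establish homozygosity?**

They do not, because read fractions describe only molecules that both primers could amplify. If one chromosome has lost a primer site, a single edited copy supplies every read, however deep the sequencing. The loss could predate the experiment or result from cutting. The parent and the apparently unedited clones are open to the same doubt. Differences in enzyme activity could therefore reflect a missing copy in either group.

**2. Which measurement settles the matter?**

The group must count target copies in the parent and every clone it intends to use. It should run droplet digital PCR over the sequenced region, with primers and probe avoiding the edited base, against a single-copy reference on another autosome. DNA of known copy number should be included to validate the assay.

Copy number equals twice the target concentration divided by the reference concentration. A ratio near 1 thus means two copies, and a ratio near 0.5 means one. The assays should cover both original primer sites, since losing either would hide an allele. Only clones with uniform reads and two intact copies count as homozygous. If the parent has one copy, the group should restart from a verified stock.

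**3. What should happen to the failed clone and the remaining cultures?**

The missing library may itself be a genotype. The group should repeat the target PCR beside a neighboring exon and an unlinked control. If the control works and the target keeps failing, both copies may be deleted. Amplicons spaced along the gene will map the loss, and cDNA sequencing between retained exons can confirm it. A junction PCR can then detect that particular allele in other clones, although it will miss different deletions.

Affected clones should be stored separately as references. Cleared clones should be expanded individually and have their dosage rechecked before the enzyme assays.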